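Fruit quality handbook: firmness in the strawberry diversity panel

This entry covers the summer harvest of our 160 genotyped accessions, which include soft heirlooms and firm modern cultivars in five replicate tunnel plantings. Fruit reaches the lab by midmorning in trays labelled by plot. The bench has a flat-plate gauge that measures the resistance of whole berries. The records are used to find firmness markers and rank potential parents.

Use two hand ratings, one for skin and one for flesh, as the main phenotypes. They can reveal much more inherited variation than the gauge.

1. Calibrate raters as a group, so that numbers mean the same to everyone. Both scales run from 1 (very fragile skin or very soft flesh) to 9 (very strong or very firm).
2. Choose three ripe primary or secondary berries per plot and finish that day, because storage changes texture.
3. Take gauge readings first, since fingers soften fruit.
4. Thumb-rub the skin, then gently squeeze the flesh. Never average the two ratings, because an allele can raise one and lower the other.
5. Note rater and harvest date, as either can shift ratings. Fit both as random effects, with accession fixed, and export replication-weighted adjusted means.
6. Retire the ratings only if the gauge matches their heritability and cross-validated genomic predictive ability, because correlated measurements can differ greatly in genetic signal.
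7. Repeat that comparison when the panel changes. This practice rests on limited evidence, and fingers may struggle among uniformly firm lines.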